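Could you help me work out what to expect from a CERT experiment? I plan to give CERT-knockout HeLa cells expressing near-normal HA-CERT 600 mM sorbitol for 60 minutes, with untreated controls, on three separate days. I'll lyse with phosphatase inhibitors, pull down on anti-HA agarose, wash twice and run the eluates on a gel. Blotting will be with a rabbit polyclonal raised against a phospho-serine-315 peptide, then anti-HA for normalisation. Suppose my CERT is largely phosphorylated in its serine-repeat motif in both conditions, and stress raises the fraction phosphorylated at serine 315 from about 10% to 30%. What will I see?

The phospho blot depends on how selectively the antibody reads serine 315. Because the serine-repeat motif carries many phosphates in both conditions, cross-reaction there would add a constant background and compress the change. For example, background equal to the basal specific signal would turn threefold into twofold. However, phosphopeptide antibodies generally recognise the flanking sequence as well as the phosphate, and the repeat motif has a different sequence from the region around serine 315. Substantial cross-reaction is therefore unlikely, and an S315A sample would confirm this if the antibody lot is unvalidated.

Co-purifying phosphoproteins could survive two washes, but they would have to bind the antibody and also migrate with CERT. Its partner VAP is much smaller, as are any antibody chains shed from the beads, so neither should interfere.

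The expected result is an HA band at roughly 70 to 80 kDa, of similar intensity in both lanes and mostly in the slower, hyperphosphorylated form. One extra phosphate should cause little or no further shift. The phospho-serine-315 band should appear at the same position, weaker in controls and clearly stronger after sorbitol. With unsaturated exposures, the phospho-to-HA ratio should rise about threefold, although the blot will not reveal the absolute 10% and 30% occupancies.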